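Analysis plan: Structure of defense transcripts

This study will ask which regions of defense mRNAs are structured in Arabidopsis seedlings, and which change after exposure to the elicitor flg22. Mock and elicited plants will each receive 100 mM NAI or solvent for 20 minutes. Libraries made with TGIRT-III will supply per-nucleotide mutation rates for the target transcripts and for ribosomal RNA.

We expect adenine to show the smallest treatment response in both groups, despite its usual strength in SHAPE. Low adenine reactivity will therefore not suffice to call structure. Because evidence is limited and the gap's size and cause are unsettled, we will measure it first.

At positions with at least 1,000 reads, we will plot cumulative unnormalized mutation rates by base for NAI and solvent samples in each group. If adenine does not lag, standard processing will follow.

Otherwise, we will compare bases at known unpaired, accessible ribosomal positions. A normal adenine response will be taken to indicate real pairing or protection elsewhere, and values will stand. A weak response will implicate the assay. We will then try per-base normalization if adenine still discriminates paired sites, or omit its folding constraints if it does not, retaining either only if a known structure is better reproduced.

Elicitor effects will be expressed as position-matched log2 reactivity ratios smoothed over 10 nucleotides. Comparisons between regions will be repeated without adenines. Unless unpaired adenines respond, we will call regions structured only when the other bases agree.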